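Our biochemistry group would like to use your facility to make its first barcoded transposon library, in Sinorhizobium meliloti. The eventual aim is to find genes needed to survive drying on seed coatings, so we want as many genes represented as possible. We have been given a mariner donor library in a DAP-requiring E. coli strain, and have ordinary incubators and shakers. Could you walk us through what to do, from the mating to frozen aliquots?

Run a pilot mating first, then scale to roughly 200,000 colonies. I am assuming a kanamycin transposon, usually selected in S. meliloti with 200 µg/ml neomycin.

Grow the recipient in TY at 30°C to late log phase. Thaw a whole donor aliquot into 50 to 100 ml LB with 300 µM DAP and 50 µg/ml kanamycin, and grow at 37°C only to mid log to preserve barcode diversity. Wash both twice, mix 1:1 by OD, and incubate on filters on TY with DAP at 30°C for six hours to overnight.

Resuspend, wash and plate dilutions on TY with neomycin and no DAP, including each parent alone as controls. Count after three to four days. If yield is low, try 1:3 and 3:1 ratios.

Repeat with enough parallel matings to reach your target, plating a few thousand colonies per large plate. Scrape and pool, dilute to OD600 0.2 in selective TY, and allow two or three doublings. Add glycerol to 15 to 20% and freeze at least fifty 1 ml single-use aliquots at −80°C.

Save pellets for TnSeq to link barcodes to insertions, checking coverage of the chromosome and both megaplasmids. Before screening, measure wild-type survival on seeds, since heavy killing loses barcodes by chance and dictates how many seeds you need.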